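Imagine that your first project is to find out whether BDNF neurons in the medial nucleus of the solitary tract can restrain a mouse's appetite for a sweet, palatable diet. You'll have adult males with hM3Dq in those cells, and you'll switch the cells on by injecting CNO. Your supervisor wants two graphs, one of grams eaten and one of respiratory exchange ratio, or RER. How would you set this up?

Most of you would borrow a dose, say one milligram per kilogram, and you'd get two impressive graphs. Neither would tell you that the mouse was colder and spending less energy. Yet that's what happens with these neurons at that dose. The slowdown might be inflating your feeding effect, or it might follow from it.

So begin by finding your dose. Inject saline, 0.03, 0.1, 0.3 and 1 milligram per kilogram intraperitoneally, and watch expenditure and body temperature, especially in those first few hours. Treat littermates without the receptor the same way. If they slow down just as much, look to the drug. If only your hM3Dq animals do, look to the neurons.

In males at twenty-two degrees, 0.03 brings down intake and RER with no detectable overall cooling or drop in expenditure. Remember that any mouse eating less has a lower RER, so you haven't yet shown direct control of fuel use. Pick the dose that works while both measures hold steady, and draw your two graphs from that.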